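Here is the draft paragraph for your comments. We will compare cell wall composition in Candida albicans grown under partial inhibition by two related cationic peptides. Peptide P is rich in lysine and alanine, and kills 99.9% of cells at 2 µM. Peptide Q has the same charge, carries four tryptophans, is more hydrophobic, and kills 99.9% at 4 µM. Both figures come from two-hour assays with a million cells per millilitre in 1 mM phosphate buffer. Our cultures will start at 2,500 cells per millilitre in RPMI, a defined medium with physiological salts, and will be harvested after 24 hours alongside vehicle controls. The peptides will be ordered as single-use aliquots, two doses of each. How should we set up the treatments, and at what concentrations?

It is tempting to take a fraction of each killing concentration and give Q twice as much as P, but let's check whether those figures carry over to your cultures.

You will start with 400 times fewer cells, so there is far more peptide per cell. That could turn an apparently mild dose into a lethal one, particularly if cells were soaking up much of the peptide in the original assay.

The medium pushes the other way. In 1 mM phosphate, electrostatic attraction to the cell surface is strong, whereas physiological salt screens it and divalent cations compete for binding sites. P probably depends heavily on that attraction and could lose most of its activity. Q's tryptophans favor membrane insertion, which generally tolerates salt better. I therefore think Q is more likely than not to be the stronger peptide in RPMI, reversing the ranking. Serum binding might have counted against Q, but your medium has no serum.

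Could the two changes cancel? They might, but there is no reason they should do so equally for both peptides. Nor does killing at two hours tell us about growth at 24, when peptide may have been degraded and survivors may have regrown. No conversion factor is defensible, and fixing two doses now risks giving you untreated-looking cells with P and nothing to harvest with Q.

I would hold the aliquot order and first buy a little of each for a range-finding run. Test twofold dilutions from 0.125 to 128 µM against vehicle, using your actual RPMI, inoculum, temperature, vessel material and 24-hour duration. Follow growth through the run and check final biomass, since Candida can form hyphae in RPMI and make turbidity misleading. You want doses that keep growth slowed at harvest, because a culture that has recovered may have mostly normal walls.

Then order each peptide at its own concentrations giving roughly 25% and 50% less biomass, and compare walls at matched inhibition. I am confident that those concentrations have to be measured, and P's may lie well above 2 µM.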